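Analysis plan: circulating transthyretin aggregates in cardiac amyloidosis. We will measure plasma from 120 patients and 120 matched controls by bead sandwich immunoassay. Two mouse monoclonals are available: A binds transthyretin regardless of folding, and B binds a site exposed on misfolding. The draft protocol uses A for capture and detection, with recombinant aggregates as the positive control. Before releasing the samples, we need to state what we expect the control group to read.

Transthyretin is normally a tetramer, so healthy protein carries several copies of A's epitope. For p53, another oligomer, using one conformation-insensitive antibody on both sides can bring control plasma almost up to patient levels. The cause is unsettled, and for transthyretin this is a risk to be tested. We therefore cannot assume low controls, and recombinant aggregates cannot predict them.

We will first run A/A and A/B on about ten cases and ten controls, using roughly one plate. For each pair, we will plot individual readings alongside the blank and assess overlap between groups.

If controls are high, a few will be retested with excess non-immune mouse IgG and, separately, on isotype-matched irrelevant capture beads. Loss of signal with IgG, or its reproduction on irrelevant beads, will trigger improved blocking and a repeat comparison. Otherwise, native tetramers become more plausible, but we will attribute the signal only after size fractionation.

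A/A will be retained if its controls lie near the blank and it separates the groups. Failing that, the cohort will be measured with the better-separating pair, even at a lower signal.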